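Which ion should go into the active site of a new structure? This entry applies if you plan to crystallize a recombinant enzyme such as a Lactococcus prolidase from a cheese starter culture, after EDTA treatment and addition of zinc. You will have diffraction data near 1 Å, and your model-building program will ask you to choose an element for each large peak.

Risk: Choosing zinc from the recipe can mislabel the site, and an anomalous peak at this wavelength will not expose the error. The mismatch is known in Trypanosoma brucei acidic leucine aminopeptidase, where the occupant is most likely manganese. Treat it as a possibility in your prolidase.

First check: Take X-ray fluorescence spectra of the crystal and a loop of mother liquor with 0.98 Å excitation. Zinc emits at 8.64 keV and manganese at 5.90 keV.

Only zinc appears, above the blank: Accept it at well-coordinated sites with strong anomalous peaks.

Zinc is lacking or another transition metal appears: Measure the same crystal at 0.98 and 1.305 Å without merging Friedel mates. Calculate anomalous difference maps from refined phases to the same resolution. Zinc should lose about four fifths of its height at 1.305 Å, and manganese should gain about half. If data quality is uneven, use sulfur peaks as a reference, against which manganese holds steady.

Resolution: Several metals give rising peaks, so choose the one supported by fluorescence, collecting across candidate edges if necessary. Until you have those data, label the ion provisional.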